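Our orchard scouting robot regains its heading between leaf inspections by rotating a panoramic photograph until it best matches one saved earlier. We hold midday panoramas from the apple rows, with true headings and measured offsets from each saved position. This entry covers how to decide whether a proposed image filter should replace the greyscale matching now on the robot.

Each heading comes from summed pixel differences, which bright sky against foliage can dominate. Matching then tends to follow nearby silhouettes, which shift most.

1. Mask the sky and inspect the mask, since bright ground must survive.
2. Zero those pixels in saved and current views, keeping other intensities. Confirm that skyline contrast falls, because zero is not an optimised value.
3. Score raw, sky-zeroed and filtered images at matching resolutions, since zeroing alone can reverse rankings.
4. Credit the filter only if it beats sky-zeroed pixels, because edge and wavelet-detail filters already erase uniform sky.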